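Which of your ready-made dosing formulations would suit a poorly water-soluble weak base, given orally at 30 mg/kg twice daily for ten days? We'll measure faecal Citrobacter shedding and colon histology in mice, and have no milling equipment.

I'd choose ready-made 0.5% methylcellulose, since it is well tolerated for ten days and unlikely to disturb shedding or histology. Make a 3 mg/mL suspension and dose at 10 mL/kg.

A mortar and pestle can replace the mill. Grind the powder, work it into a paste with a little vehicle, then dilute gradually, adding 0.1% Tween 80 only if it wets poorly. Prepare it daily, stir while dosing, and give controls identical vehicle.

If it clogs the needle or you need better systemic exposure, try 10 to 20% hydroxypropyl-beta-cyclodextrin at pH 3 to 4, where a weak base dissolves better, though it can soften stools. Avoid high PEG 400, surfactant or oil loads, which can alter the gut. Collect pellets before each morning's dose to limit drug carryover onto plates.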